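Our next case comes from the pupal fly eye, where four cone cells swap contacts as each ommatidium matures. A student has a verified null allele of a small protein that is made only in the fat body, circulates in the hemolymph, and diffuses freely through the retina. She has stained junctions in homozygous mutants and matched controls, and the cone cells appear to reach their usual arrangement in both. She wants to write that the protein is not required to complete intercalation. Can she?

Yes, provided that the counts agree with her impression.

Recall when we would hesitate. Junctions compete, and with an adhesion protein the winner can depend on which cells have more of it. Taking that protein from every cell may leave the contest even, while taking it from particular cells disrupts the exchange. For such a protein, we would make mosaics and score them by the positions of the mutant cells, including the surrounding pigment cells, before calling it dispensable.

But look at where her protein comes from. The fat body makes it, and it reaches the retinal cells by diffusion. A mutant cone cell would sit in the same supply as its wild-type neighbor, so a retinal clone would create no difference between them. Removing the protein from the whole animal is the right test, and she has done it.

She can therefore finish in the ordinary way. First, she confirms that both genotypes were raised at the same temperature and fixed at the same stage, after control intercalation was complete. Second, she codes the images so that she cannot tell which is which. Third, she assigns each cluster to one of four outcomes: old junction retained, stalled at a four-way vertex, completed, or abnormally sorted. Fourth, she divides defective clusters by clusters scored for each animal, counting every outcome except completion as defective. Finally, she compares mutants with controls, using animals as the replicates, and reports the difference with its confidence interval.

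If that interval excludes any defect large enough to matter, she can write that the protein is not required to complete cone cell intercalation under these conditions. She should keep the word "complete," because fixed samples from the end of the process do not tell her its speed.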